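To measure how much sugar yeast needs just to stay alive, microbiologists shift it from slow continuous culture to almost no growth. Cultures kept waiting longer before the shift can need more sugar and die sooner, although all appeared steady. The reason is unknown.

Protein producers likewise find that the ADH2 promoter, a genetic switch, is powerful in ethanol-grown yeast but feeble when minimal-medium cultures reach ethanol by using up their glucose. A shortage of protein synthesis is possibly responsible. In each case, present conditions alone fail to predict behaviour.

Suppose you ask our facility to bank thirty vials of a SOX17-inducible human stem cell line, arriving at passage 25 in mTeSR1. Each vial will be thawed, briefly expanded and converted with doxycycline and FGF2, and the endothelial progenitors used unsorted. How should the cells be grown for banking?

Growth before conversion corresponds to the yeast's waiting period or first meal, and can similarly shape what follows. For your cells, the known influence is the medium, so adjusting the timetable isn't the remedy. Continuing in mTeSR1 could leave every batch at around 50–65% CD31+CD34+.

We recommend adapting to albumin-free E8 first, which can give about 90%, for reasons still unexplained. Allow three passages before freezing, and return thawed cells to E8. As this advice rests on one line, convert adapted and original cultures side by side, with identical doses and harvest days, before we fill the vials.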